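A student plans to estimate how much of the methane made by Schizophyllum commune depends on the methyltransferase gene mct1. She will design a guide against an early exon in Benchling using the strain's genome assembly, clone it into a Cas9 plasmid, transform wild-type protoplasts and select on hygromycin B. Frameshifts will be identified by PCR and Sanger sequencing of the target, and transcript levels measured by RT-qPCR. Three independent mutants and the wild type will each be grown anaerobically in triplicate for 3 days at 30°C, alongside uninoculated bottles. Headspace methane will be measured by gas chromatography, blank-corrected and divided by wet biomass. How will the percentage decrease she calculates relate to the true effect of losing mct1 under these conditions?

Off-target cutting deserves a look, because all three mutants share a guide and could share its mistakes. A genome of about 38 Mb has roughly five million NGG sites, which gives, by chance, only around 0.1 to 0.2 sites within three mismatches of a guide. Benchling should flag these, along with related genes. To distort her answer, such a site would have to be cut efficiently and also affect methane production. That is unlikely, and unrelated transformation damage should show up as disagreement among the mutants.

I also wondered whether the bottles could plateau, letting the mutants catch up and shrinking the apparent decrease. Fungal methane is a trace product, plausibly nanomoles to a few micromoles per bottle, against roughly millimoles of carbon in ordinary medium, so methane production won't exhaust the supply. Anaerobic growth is slow, which also makes depletion within three days unlikely. With equal liquid and gas volumes, only about 3% of the methane stays dissolved, and that fraction cancels between strains.

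Finally, a surviving functional copy would make her underestimate the effect. Her Sanger traces should reveal an unedited nucleus or mixed colony, so she should use clones with only frameshifted alleles. Persistent transcript in RT-qPCR would not itself mean that functional enzyme remains.

Her percentage decrease should therefore approximate the true effect of losing mct1 on methane per unit biomass under these conditions, with no substantial bias expected in either direction. Any remaining methane represents production that can continue without mct1.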